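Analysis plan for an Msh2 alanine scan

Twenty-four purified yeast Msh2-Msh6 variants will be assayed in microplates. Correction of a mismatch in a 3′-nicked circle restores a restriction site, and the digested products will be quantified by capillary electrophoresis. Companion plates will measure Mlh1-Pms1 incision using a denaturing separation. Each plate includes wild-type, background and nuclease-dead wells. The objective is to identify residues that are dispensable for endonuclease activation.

The natural first choice is to rank all variants in one standard buffer. However, 100 mM KCl can conceal an activation defect even when repair requires the nuclease, whatever instrument reads the products. Both plate types will therefore be run at 100 and 140 mM total KCl, including carryover from protein stocks. The provisional upper level will be reduced if wild type loses activity. We will report (variant − background)/(wild type − background) separately by concentration across three independent runs. Declining ratios will be scored as defects, and variants passing throughout will proceed to genetic testing.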